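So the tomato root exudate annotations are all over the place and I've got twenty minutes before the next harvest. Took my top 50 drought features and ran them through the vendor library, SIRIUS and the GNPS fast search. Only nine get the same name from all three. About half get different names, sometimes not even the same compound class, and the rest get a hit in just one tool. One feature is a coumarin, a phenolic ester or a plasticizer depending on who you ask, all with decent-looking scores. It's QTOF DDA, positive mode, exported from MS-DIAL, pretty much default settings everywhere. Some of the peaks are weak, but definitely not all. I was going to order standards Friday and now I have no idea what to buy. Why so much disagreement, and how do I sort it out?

Much of this is normal: the tools search different candidates and score them differently, and SIRIUS ranks a best structure even when the right one is absent. Disagreement across classes also suggests wrong adducts, in-source fragments, mixed spectra or loose tolerances.

At this harvest, collect a plant-free blank through the same containers and workup. Then, before Friday:

1. Drop features less than about five times your blank signal, which is the quickest test of that plasticizer.
2. Group coeluting features with matching peak shapes to find adducts and fragments, and annotate only the parent.
3. Inspect the raw MS/MS, and reacquire weak or coisolated features with targeted, narrow isolation.
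4. Search the same spectra again at about 10 ppm precursor tolerance with analog searching off. For library hits, look for cosine above 0.8, about five matched fragments and a convincing mirror plot. Recompute the GNPS fast search cosines on unfiltered spectra first, since it compares simplified ones and can overrate a match.
5. Compare formulas and the first block of the InChIKey, since different names can be synonyms. Where structures still conflict, keep a tentative CANOPUS class.

Buy five to ten standards, starting with whichever of your nine survive, then strong library matches that matter to the drought story. Agreement isn't proof, because libraries share spectra, so confirm by spiking into exudate. If time runs short, check just those nine and leave the rest for a second order.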